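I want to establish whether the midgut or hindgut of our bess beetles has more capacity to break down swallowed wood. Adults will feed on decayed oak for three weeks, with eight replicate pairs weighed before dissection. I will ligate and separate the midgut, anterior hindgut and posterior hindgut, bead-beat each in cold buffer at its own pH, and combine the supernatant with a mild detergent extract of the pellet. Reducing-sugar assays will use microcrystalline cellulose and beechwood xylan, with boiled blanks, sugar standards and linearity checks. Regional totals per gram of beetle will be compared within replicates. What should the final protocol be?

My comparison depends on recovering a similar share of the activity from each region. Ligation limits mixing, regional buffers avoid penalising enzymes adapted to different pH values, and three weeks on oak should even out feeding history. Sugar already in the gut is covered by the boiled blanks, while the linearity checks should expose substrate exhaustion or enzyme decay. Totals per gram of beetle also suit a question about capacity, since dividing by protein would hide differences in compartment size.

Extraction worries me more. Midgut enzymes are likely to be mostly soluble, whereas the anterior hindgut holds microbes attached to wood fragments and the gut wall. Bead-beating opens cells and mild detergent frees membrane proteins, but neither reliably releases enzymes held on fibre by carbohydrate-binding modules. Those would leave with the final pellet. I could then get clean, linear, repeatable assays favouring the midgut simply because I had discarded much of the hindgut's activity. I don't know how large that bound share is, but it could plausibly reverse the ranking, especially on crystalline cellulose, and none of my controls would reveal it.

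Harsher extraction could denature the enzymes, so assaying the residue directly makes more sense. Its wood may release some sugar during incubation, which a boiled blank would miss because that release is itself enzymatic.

Having considered what I might lose, I should also ask whether everything I recover could have touched the wood. Swallowed particles stay in the lumen, and in the midgut a peritrophic membrane separates them from the epithelium. Bead-beating a whole segment adds wall enzymes that may only ever meet soluble fragments. That could inflate the midgut relative to a hindgut whose microbes live among the particles, and dividing by body mass would not correct it. I cannot predict the wall's share, so I need to measure it.

For all eight pairs, I'll slit each segment in its own cold buffer, open the midgut's peritrophic membrane, and rinse out the fluid and every particle without scraping. Contents and walls will then be extracted and assayed separately, including the residue slurries, with live controls lacking added substrate. I'll compare midgut with summed hindgut on luminal activity per gram of beetle for each substrate, and report the walls alongside.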